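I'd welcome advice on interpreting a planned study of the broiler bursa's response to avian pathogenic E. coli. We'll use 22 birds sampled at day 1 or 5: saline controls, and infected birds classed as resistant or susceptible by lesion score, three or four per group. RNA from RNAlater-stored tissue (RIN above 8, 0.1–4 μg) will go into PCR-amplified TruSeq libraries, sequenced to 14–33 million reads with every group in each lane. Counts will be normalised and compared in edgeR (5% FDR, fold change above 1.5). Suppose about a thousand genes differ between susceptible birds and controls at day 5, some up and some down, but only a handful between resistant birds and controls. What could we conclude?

You could conclude that, at day 5, birds with severe lesions have a substantially altered bursal transcriptome, while birds with mild lesions look much like controls at the sensitivity of this study.

Could amplification, sequencing or normalisation have manufactured the difference? To do so, a bias would have to track the susceptible group. PCR biases related to GC content or length act on a given gene similarly across libraries and largely cancel when that gene is compared between groups. Every group is in each lane, and the RNA is uniformly good. Lower-input libraries may be noisier, but that mainly costs power. The roughly 2.4-fold range in depth is routine for edgeR, and its TMM normalisation works well when most genes are unchanged. A thousand genes moving in both directions, among well over ten thousand expressed, fits that condition. The resistant birds also went through the same process against the same controls and gave almost nothing. Technical bias is therefore not a credible explanation for the pattern.

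At 5% FDR, you would expect roughly fifty or fewer of the thousand calls to be false, which leaves the overall result intact. With three or four birds per group, modest changes will be missed, so the handful in resistant birds means few large, consistent changes at that time. The day 1 samples will help show whether they responded earlier and then settled, and a direct susceptible-versus-resistant contrast will identify the genes that distinguish the two outcomes.

Because birds are classified by their lesions after infection, these genes are associated with severe disease and need not be causes of susceptibility. In whole bursa, they can reflect both regulation within cells and shifts in cell populations. The useful next step is to examine which pathways the upregulated and downregulated genes represent.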